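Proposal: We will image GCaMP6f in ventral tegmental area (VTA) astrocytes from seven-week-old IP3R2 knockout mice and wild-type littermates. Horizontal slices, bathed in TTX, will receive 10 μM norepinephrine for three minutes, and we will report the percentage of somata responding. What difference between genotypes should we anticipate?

Review: Indirect activation through neuronal firing is the obvious concern, but TTX covers that. I am more troubled by using a yes-or-no score to judge the loss of one member of a protein family. Wherever relatives can carry part of a signal, weakened cells still pass the threshold and are counted as normal.

Knockout VTA astrocytes can still release stored calcium, probably through other IP3 receptors. You could find nearly all wild-type somata and about 90% of knockout somata responding, and wrongly conclude that IP3R2 hardly matters.

That forecast rests on one lab's work. For unknown reasons, labs disagree even about wild types, which may show nothing obvious at 40 μM, so confirm that yours respond before interpreting any knockout. Then make maximum ΔF/F0 and area under the curve your endpoints, measured over the minute after onset against a pre-drug baseline. Show the traces too, and check whether large wild-type oscillations give way to a sustained knockout rise about one third as high.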